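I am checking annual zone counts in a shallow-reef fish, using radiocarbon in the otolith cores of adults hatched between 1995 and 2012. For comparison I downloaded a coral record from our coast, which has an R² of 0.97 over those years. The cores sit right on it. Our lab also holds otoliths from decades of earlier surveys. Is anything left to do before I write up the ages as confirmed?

Measure the coral's offset from local fish first. Mill the edges of 25 to 30 archived adult otoliths spanning several sites and three decades, date each to its formation midpoint, and regress Δ14C on date. Compare slope and level with the coral, then test your cores against the otolith line.

Even a tightly fitting coral can read high, and cores matching it are then underaged by roughly the offset divided by the annual decline. An excess of 5‰ at 2.3‰ per year hides about two years. The colony's location cannot tell you the sign.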